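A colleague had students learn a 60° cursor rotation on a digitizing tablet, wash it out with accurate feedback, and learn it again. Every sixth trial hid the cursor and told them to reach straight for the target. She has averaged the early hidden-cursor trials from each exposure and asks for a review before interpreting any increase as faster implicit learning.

Most people would run a paired test on those averages. However, students recall their strategy quickly, and any aiming they fail to drop inflates the second average, even if implicit adaptation fell.

She should rerun with aim reports before every reach in both exposures, scoring hand angle minus reported aim. Each exposure should end with ten no-feedback cycles aimed straight, after equal pauses. Washout should last at least as many cycles as learning. Because accurate feedback itself suppresses later adaptation, she should judge any decrease against first-time learners given matched accurate-feedback practice.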